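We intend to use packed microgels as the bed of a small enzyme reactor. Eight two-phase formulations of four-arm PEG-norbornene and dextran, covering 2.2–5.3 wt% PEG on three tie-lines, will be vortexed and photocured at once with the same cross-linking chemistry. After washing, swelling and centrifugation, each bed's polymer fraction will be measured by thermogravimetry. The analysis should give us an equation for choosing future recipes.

The conventional predictor would be each tie-line's PEG-rich endpoint, but beds made this way do not follow it, and grouping by endpoint would pool quite different materials. We will therefore fit polymer fraction = a + b × overall PEG, estimating the intercept freely, as twice the PEG should give only about half as much polymer again. The interval between mixing and illumination will be brief and identical throughout, since prolonged standing can raise the response. Future recipes will use overall PEG = (target − a)/b, within the fitted range.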